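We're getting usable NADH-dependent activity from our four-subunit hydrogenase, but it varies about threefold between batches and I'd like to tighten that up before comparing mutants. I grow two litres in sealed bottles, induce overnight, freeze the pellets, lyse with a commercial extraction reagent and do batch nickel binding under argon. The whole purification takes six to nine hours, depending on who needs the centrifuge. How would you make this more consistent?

My best bets are the extraction reagent and variable oxygen exposure during those six to nine hours. Detergent lysis can leave a multisubunit hydrogenase purifiable but largely inactive. Yours may tolerate it, so split a pellet and compare specific activities after reagent lysis and sonication (on ice, under argon), with 1 mM DTT and 2 mM FMN in both. Keep the better method.

- Book the centrifuge and fix the schedule.
- Use O-ring tubes and equally sparged buffers, checking a spare portion with resazurin. Keep samples cold under argon whenever they wait.
- Standardise induction density, harvest time, iron and cysteine supplements, and lysis time and volume per gram.
- Include 10 µM FMN in later buffers, since the flavin can dissociate, and check subunit ratios by gel.
- Assay lysate and eluate with both NADH and viologen, alongside a frozen reference. Variable lysates implicate growth or lysis, variable recovery implicates purification, and a changing ratio suggests flavin or subunit loss.

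Purify two halves of one pellet identically to measure handling scatter, then compare mutants using three independent cultures each, with wild type in every run.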